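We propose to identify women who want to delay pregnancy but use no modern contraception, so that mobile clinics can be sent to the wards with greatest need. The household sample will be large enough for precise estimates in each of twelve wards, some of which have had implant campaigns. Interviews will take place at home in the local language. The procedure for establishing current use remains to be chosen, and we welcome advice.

Review: Small ward samples would be the usual objection, but you have provided for those.

My concern is that your target group is defined by the absence of a report. Anything that people fail to mention then becomes evidence of need, and uneven omission can reorder the places being compared.

With an open question alone, women may leave out campaign implants, perhaps because the insertion feels like past business. You would overstate need, and might send clinics to the wards already best served.

Please specify that every method will be named. Doing so can uncover substantial modern use, often more than the traditional use it adds under most-effective-method coding, and in some places it doubles implant and injectable reports. After an open question, describe each unmentioned method to every woman, using the past month throughout, and store the two answers separately. The evidence is mixed and gains vary between sites, so pilot in wards with and without campaigns. Compare ward rankings before and after prompting, and check large gains against interviewer patterns and insertion dates before assigning clinics.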